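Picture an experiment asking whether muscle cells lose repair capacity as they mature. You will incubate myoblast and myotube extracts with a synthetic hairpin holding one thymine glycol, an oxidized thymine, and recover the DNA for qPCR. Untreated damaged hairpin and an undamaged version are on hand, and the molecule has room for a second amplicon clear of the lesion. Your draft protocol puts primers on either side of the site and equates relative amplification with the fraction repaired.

The draft would overstate repair, especially in the weaker extract, because Taq can copy through thymine glycol in hairpins that were never mended.

Question 1. Where should the test primer end?

It should cover the lesion, with an A opposite it, and have its 3′ end one nucleotide beyond. In a synthetic hairpin, this reduces amplification up to about 50-fold compared with undamaged DNA. Primers ending before or opposite thymine glycol also discriminate, but less sharply. That ranking is not assured for other sequences or lesions, so a change of substrate calls for comparing positions on damaged and undamaged DNA first.

Question 2. How should the reaction be run?

Choose a non-proofreading Taq mix such as Power SYBR. This is essential, since proofreading reduces a gap of almost six cycles to about one. Add each primer at 200 nM. Program ten touchdown cycles, beginning at 64 °C and cooling by 0.4 °C per cycle, followed by thirty at 60 °C. The gap grows to about seven cycles, equivalent to roughly 1% background.

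Load between about 1 attomole and 1 femtomole of hairpin. Below that range you get false positives, and above it signal appears during touchdown. Run both controls beside the samples, and amplify the lesion-free region from each as a reference.

Question 3. How do threshold cycles (Ct) become repaired fractions?

First calculate ΔCt = Ct(test) − Ct(reference) for every sample. Next subtract the undamaged hairpin's ΔCt to obtain ΔΔCt. Assuming the product doubles each cycle, apparent repair is f = 2^(−ΔΔCt). Do the same for untreated damaged hairpin and call its value b. Corrected repair is (f − b)/(1 − b).

If an extract gave a ΔΔCt of 3, f would be 0.125. With b supposed to be 0.01, repair would be 0.115/0.99, or about 11.6%. Compare myoblasts with myotubes using these corrected fractions.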